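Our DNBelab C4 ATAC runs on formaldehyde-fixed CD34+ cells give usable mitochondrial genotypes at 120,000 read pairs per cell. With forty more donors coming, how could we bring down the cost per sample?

First, check your mitochondrial read fraction. If it's around 20% or less, try fixing in cold absolute methanol instead (ten minutes on ice, then a PBS wash). On C4 this can triple that fraction, possibly because formaldehyde crosslinks hinder PCR. The gain in CD34+ cells is uncertain, so split one sample between fixatives and compare genotypes, TSS enrichment and unique nuclear fragments.

Next, find out whether you need 120,000 read pairs. Downsample both libraries to 30,000, 60,000 and 90,000, repeat the variant calling, and take the lowest depth that preserves your clone assignments and chromatin clusters. About 20× median mitochondrial coverage is a reasonable floor, with more needed for low heteroplasmy. Sequence new libraries to that depth and top up only those that fall short.

I'd also pool donors before tagmentation and separate them afterwards by their nuclear SNPs. Start with four per reaction in equal numbers, demultiplexing with cellsnp-lite and Vireo. A SNP array on each donor links the groups to names, and inherited mitochondrial variants provide a cross-check. Because most doublets become detectable, you can load somewhat more heavily, though you'll still get fewer cells per donor. Fix and wash donors separately, and pilot one pool to check that ambient mitochondrial DNA isn't mimicking low heteroplasmy.

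If sequencing still dominates the bill, consider mitochondrial hybrid capture on the indexed libraries before circularization, using blockers suited to MGI adapters. You could then sequence chromatin at around 25,000 nuclear pairs per cell, although capture cannot restore molecules missing from the library.

Get one quote for all forty donors' reagents and lanes, and mix study groups within each pool. I'd cut cells per donor last, since that directly costs you rare clones.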